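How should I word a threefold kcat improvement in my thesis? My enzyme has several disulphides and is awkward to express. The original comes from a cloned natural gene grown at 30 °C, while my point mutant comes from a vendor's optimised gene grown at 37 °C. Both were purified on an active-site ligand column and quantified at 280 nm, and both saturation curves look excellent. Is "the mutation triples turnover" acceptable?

Numbers like these come from dividing Vmax by all the protein present, including impaired molecules that still bind your column. Codon usage and culture temperature may alter that mixture, shifting apparent kcat severfold for an identical protein. This is thinly documented, but your design cannot exclude it. For now, write that apparent kcat was threefold higher, with mutation and expression conditions confounded. To claim more, mutate the original gene, grow both at one temperature, purify them identically, and show that the difference exceeds the spread among independent preparations.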